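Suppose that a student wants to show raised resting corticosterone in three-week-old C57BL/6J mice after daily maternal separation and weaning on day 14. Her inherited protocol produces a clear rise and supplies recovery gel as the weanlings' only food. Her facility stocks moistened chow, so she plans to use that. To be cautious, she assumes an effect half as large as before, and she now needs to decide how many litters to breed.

Pilot the chow against normally reared controls, using several litters each, before choosing a sample size. Halving the old effect is unsafe because the diet can determine whether corticosterone rises at all. Low-protein, vitamin-free gel alone tends to lower weight and raise corticosterone, possibly through malnutrition, while moistened chow leaves both near control values. The evidence comes from one strain at day 21. If the pilot difference is near zero, either consider behavior or stress reactivity instead, or keep the gel and describe the model as combined separation and nutritional stress.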